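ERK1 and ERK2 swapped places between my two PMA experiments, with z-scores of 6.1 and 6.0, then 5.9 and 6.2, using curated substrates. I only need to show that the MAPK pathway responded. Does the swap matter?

No, the swap doesn't matter. Both kinases score around 6 in both experiments, which is a strong, reproducible response and just what PMA should produce.

ERK1 and ERK2 recognise essentially the same motif and share many of their curated substrates, so their scores come largely from the same measurements. Small changes in a few sites are enough to reverse the order. Report them together as ERK1/2, without claiming that either dominates or treating them as independent evidence. You could write, "ERK1/2 substrate phosphorylation increased after PMA in both experiments (z = 5.9 to 6.2)."

For the figure, show the scores from both experiments with the number of substrates behind each. If you prefer a single ERK1/2 score, merge the two lists, count each site once and rerun.

It is also worth looking in your existing data for the activation loop sites, T202/Y204 on human ERK1 and T185/Y187 on ERK2, and for a raised RSK score downstream. If a reviewer wants independent confirmation, a blot for phospho-ERK and total ERK will do, but what you have already supports your claim.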